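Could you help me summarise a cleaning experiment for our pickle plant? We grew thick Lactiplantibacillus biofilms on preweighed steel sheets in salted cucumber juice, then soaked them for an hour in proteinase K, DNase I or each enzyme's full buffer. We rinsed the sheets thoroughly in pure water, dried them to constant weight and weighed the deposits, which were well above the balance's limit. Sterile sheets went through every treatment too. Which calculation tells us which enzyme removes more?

Use ordinary percentage removal. Extra caution is needed when crystal violet is the readout, because protease or periodate can deepen staining, possibly by loosening a film that stays attached. You weighed your deposits, so dye binding plays no part.

Subtract the matching sterile sheet's mass gain from each deposit, then calculate 100 × (1 − treated mass/buffer control mass). Compare the enzymes across independent cultures, with confidence intervals, and prefer the one that removes more. If that is DNase, accept it, since DNA can support lactic acid bacterial biofilms grown in brine.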